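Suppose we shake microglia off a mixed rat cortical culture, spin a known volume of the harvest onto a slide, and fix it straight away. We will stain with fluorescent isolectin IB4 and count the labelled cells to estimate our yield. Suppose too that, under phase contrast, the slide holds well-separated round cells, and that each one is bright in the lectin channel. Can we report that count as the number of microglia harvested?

Yes, we can, and it is worth seeing why, because the same stain would let us down on the culture these cells came from.

In a fixed rat cortical culture with its astrocyte layer, microglia come in round and ramified forms. IB4 labels the round ones brightly, while the ramified ones barely stand out from the background. A lectin count there falls short of the total. If it rises after a treatment, you cannot say whether cells multiplied or merely rounded up. For totals in that setting you use Iba1 or CD11b, which label both forms.

Now look at our slide. Every cell is round, and every cell visible by phase contrast is bright with the lectin. An undercount needs cells that are present but too faint to score, and we have none. It is still unsettled why ramified cells stain weakly, but no answer to that question would change this count.

So we proceed in the ordinary way. First, set the exposure and keep it fixed for all slides. Second, choose fields at random across the area where the cells were deposited. Third, count the IB4-bright cells in each field, using the same intensity and size limits throughout. Fourth, take the mean per field and multiply it by the deposit area divided by the area of one field. That estimates the cells on the slide. Finally, multiply by the total harvest volume divided by the volume you loaded, and you have the yield.

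Be clear about what the number describes. It refers to the harvested cells at the moment of fixation. It says nothing about how many stayed in the flask, or how these cells would stain after a week on astrocytes. For today's question, count with IB4 and report the yield.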